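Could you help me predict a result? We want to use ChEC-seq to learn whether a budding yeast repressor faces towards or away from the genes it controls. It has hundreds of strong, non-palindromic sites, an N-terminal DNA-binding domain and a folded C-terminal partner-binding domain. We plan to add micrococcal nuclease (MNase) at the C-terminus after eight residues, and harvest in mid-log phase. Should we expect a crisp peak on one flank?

The usual worry is having too few sites with a definable direction, but hundreds of strong, non-palindromic ones take care of that.

I'd look instead at how the event gets converted into a signal. If that conversion can fail independently, something real can leave no trace. Mouse metabolism offers an example: with its usual route blocked, a labelled vitamin can still boost the coenzyme NAD+ without passing on its label, probably because an enzyme exchanges the labelled part.

Your repressor could similarly sit on DNA without marking it, if the partner-binding domain keeps MNase away. You might get no peak, and end up doubting perfectly good sites.

Trimming to eight residues can wipe out cleavage, probably because the tether won't stretch far enough, and it need not make symmetric cuts one-sided. Changing the tagged end can alter symmetry, though the evidence is slim. Use about 33 residues including 3×FLAG, and make an N-terminal fusion too. Stop digestion around 30 seconds after calcium, align strong motifs by strand, subtract normalised free MNase and compare flanks. Symmetry wouldn't disprove oriented binding. Leave out late, weak-motif peaks unless another assay confirms them.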